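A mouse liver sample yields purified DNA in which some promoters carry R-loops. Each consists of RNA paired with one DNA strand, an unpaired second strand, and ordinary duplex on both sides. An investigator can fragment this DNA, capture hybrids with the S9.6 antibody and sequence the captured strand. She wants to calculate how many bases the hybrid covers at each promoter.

Let a hybrid run from position a to position b. The antibody captures whole fragments, so cuts lying u bases before it and v bases after it give an observed length of (b − a) + u + v.

With restriction enzymes, u and v depend on where recognition sites happen to lie. With sonication, they vary randomly. Bringing both near zero requires an enzyme that recognizes the junction itself.

A second condition follows from the capture step: the hybrid must survive digestion. Ready cutting opposite nicks, the attraction of S1, is therefore insufficient. S1 can shift edges and weaken enrichment, possibly by attacking hybrids, although that explanation is unproven. Mung bean nuclease meets both conditions and also removes the unpaired strand.

Hence, incubate with 5 U of mung bean nuclease in 100 µl overnight at 37 °C, titrating around this plant-derived dose for liver DNA. Purify, shear to about 250 bp, capture, and sequence a single-stranded library. Junction cuts recur while shearing breaks scatter, so read-start pileups estimate a and b. Their difference is a population estimate of hybrid length.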